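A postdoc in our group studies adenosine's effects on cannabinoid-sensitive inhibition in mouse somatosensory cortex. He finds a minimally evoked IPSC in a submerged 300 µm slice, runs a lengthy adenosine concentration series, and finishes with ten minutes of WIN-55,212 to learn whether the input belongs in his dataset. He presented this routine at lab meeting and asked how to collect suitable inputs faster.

He could screen first and avoid spending whole recordings on unwanted inputs. WIN customarily comes last because long applications linger, yet a brief, submaximal one can identify an input and still reverse. He should try 1 µM for 2 minutes, perfusing at 10-12 ml/min and 32 °C, and look for an averaged drop beyond baseline variation. Adenosine can follow once antagonist-free washing stably restores the amplitude, which may take about 5 minutes. The scant evidence concerns rat CA1, so he should confirm cortical recovery and retain some adenosine-first controls.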